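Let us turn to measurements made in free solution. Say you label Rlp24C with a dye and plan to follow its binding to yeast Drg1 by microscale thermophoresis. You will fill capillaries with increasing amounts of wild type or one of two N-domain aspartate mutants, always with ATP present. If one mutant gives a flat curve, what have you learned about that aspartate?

So far, you have learned about one preparation. A Drg1 variant can fail to bind after purification without nucleotide and bind after purification with ADP, and five minutes in millimolar ATP does not undo that difference. It arrives with the sample, whichever instrument you choose.

So make all three proteins twice, once with no nucleotide and once with 1 mM ADP from lysis onward. Run all six titration series, plot each mutant beside the wild type made the same way, and put the purification condition on each panel.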